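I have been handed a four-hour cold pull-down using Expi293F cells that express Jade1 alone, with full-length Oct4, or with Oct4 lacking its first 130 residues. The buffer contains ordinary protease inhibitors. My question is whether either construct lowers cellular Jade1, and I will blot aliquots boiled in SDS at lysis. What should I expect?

A shortened protein spending hours in crude extract gives me pause. Active enzymes can keep removing a susceptible component, so that a late sample misrepresents the starting mixture. This truncation can disappear during bead binding, probably through the proteasome, and then look like a poor recruiter. Anyone comparing the bead fractions would want MG-132 present.

That loss may well happen in these tubes too. But my answer comes from material denatured before binding begins, and nothing that happens on the rotator can reach it.

I will use the usual buffer, boil promptly, and compare Jade1 at equal total protein. From the limited evidence, I expect less Jade1 with full-length Oct4 and little change with the truncation.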